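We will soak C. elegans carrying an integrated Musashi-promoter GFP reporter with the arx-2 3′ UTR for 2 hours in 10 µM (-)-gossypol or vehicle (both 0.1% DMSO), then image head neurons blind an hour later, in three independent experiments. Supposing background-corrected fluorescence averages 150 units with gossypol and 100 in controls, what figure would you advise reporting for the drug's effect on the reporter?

Let's put 150 over 100 on the board and ask what lets us read that as more reporter. GFP measurement works best in thin, transparent material, with a stable gene copy number and little competing fluorescence. A worm's head fits well: it is transparent, the reporter is integrated, and we can outline neurons away from the autofluorescent gut.

Could the soak have distorted our baseline? DMSO and two hours in liquid might nudge expression, but both groups get the same exposure, and 0.1% is a low dose for worms. A shared proportional change cancels in the ratio. To produce this gap, the solvent would have to act very differently in the two groups, and we have no reason to expect that.

Could gossypol itself supply the light? It is a yellow compound, but it absorbs mainly in the near ultraviolet and violet. After a 10 µM soak, it would need to contribute half as much signal as the control GFP, specifically within those neurons and above local background. That is unlikely with ordinary GFP optics. As for timing, three hours allows new GFP to be made and mature, although pre-existing GFP means that the change in brightness needn't equal the change in synthesis rate.

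So we report a 1.5-fold level, or a 50% increase, in head-neuron reporter fluorescence relative to vehicle, one hour after the two-hour treatment, with the uncertainty calculated across our three experiments.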